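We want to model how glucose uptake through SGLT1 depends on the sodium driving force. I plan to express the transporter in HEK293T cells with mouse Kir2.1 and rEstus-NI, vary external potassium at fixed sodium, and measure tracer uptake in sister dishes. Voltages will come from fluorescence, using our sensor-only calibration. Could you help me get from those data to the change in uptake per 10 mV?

Fix the voltage axis before fitting anything. Overexpressed mouse Kir2.1 takes away about half of the rEstus-NI response and moves its midpoint positive. Your calibration would assign wrong voltages, and that error would pass directly into the transporter's apparent voltage dependence.

Switch to rEstus2s-A79W, which is virtually unaffected by mouse Kir2.1 in HEK293T cells. Putting A79W into rEstus-NI helps, but still leaves a loss of about 15%. Use 0.5 µg each of sensor and channel DNA per 35-mm dish.

Adding SGLT1 goes beyond the conditions where protection is established, so verify it in your mixture. Clamp several transporter-expressing cells per group from −120 to +80 mV, with either Kir2.1 or filler and equal sensor DNA. Confirm the channel's current and include cells expressing it strongly. If response size, midpoint or scatter differ, change the sensor or channel and retest.

When they agree, convert each potassium condition using the new sensor's curve. Fit uptake against those voltages over the approximately linear range, and report ten times the slope per millivolt.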